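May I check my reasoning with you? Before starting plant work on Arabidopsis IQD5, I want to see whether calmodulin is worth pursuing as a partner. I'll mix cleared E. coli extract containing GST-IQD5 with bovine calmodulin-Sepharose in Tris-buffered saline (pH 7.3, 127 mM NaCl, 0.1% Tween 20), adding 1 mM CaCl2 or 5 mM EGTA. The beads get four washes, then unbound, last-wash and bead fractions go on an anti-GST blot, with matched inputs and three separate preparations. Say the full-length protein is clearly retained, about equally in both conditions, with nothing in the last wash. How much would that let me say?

My first question is what else could hold this fusion on the beads. The blot detects GST, so binding through the tag, to either calmodulin or Sepharose, would look like IQD5 binding and could be indifferent to calcium. To explain the result, though, GST would have to stay bound through four washes in near-physiological salt and detergent. GST is soluble and normally gives little background on this resin, whereas IQD5 carries IQ motifs, which are established calmodulin-binding elements. I think the tag is an unlikely explanation for clear retention, and a GST-only lane would document that cheaply.

I also wonder whether equal binding in calcium and EGTA points to aggregated protein settling with the beads. The clean last wash argues against soluble carryover but would not exclude aggregates. However, the extract has been cleared, and IQ motifs commonly bind calcium-free calmodulin, while the IQ67 domain also contains motifs associated with calcium-dependent binding. Retention in both conditions is therefore quite reasonable for this protein. At pH 7.3, 5 mM EGTA should comfortably remove the calcium carried in with the extract, so I trust that the two conditions differ.

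I would take the result as good initial evidence that recombinant IQD5 binds calmodulin in vitro, both with and without calcium, and that the partnership is worth pursuing. The interaction is probably direct, since there are no other plant proteins to bridge it, and calmodulin is conserved enough for the bovine protein to be a sensible stand-in. I would not claim equal affinities, because abundant immobilised calmodulin can capture similar amounts despite different binding strengths. Which Arabidopsis calmodulins or calmodulin-like proteins IQD5 uses in cells is a question for the plant work, and I would go ahead with it.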